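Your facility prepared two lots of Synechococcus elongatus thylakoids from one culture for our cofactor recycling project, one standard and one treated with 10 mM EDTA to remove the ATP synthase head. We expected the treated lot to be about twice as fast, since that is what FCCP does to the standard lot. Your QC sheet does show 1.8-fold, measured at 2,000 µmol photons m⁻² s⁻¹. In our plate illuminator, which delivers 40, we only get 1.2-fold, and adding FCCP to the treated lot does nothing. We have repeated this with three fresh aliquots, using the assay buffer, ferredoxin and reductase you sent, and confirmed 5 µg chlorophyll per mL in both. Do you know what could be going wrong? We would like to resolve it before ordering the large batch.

Most likely the EDTA removed phycobilisomes, the light-harvesting antennae, along with the ATP synthase head. That matters little at 2,000 µmol photons m⁻² s⁻¹, but at 40 the lost light capture can cancel much of the uncoupling gain. Phycobilisomes contain no chlorophyll, so matching it hides the loss. FCCP should do nothing to the treated lot, because it is already uncoupled.

You can check on one plate by running both lots at 40, with and without FCCP, with matched solvent. If FCCP doubles the standard lot there, antenna loss fits, and we should blot both lots for phycocyanin. If it gives only about 1.2-fold, photon supply limits both lots. Please also send us the absolute rates, including one in bright light, so we can compare them with QC for shipping or storage damage.

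If your process must stay at 40, ask us for a trial lot with purified phycobilisomes added back. We would start with 18 µg phycocyanin, 9 µg allophycocyanin and 5 µg chlorophyll per mL in magnesium buffer, incubate for 20 minutes in darkness at room temperature, then pellet. The dose needs titrating for S. elongatus, so confirm that the rate approaches that of reconstituted standard membranes plus FCCP before ordering. Failing that, order the standard preparation unless a 20% gain justifies the treatment.

Alternatively, try a stronger LED at roughly 200, 500, 1,000 and 2,000, measured at the wells, with temperature held constant. Follow NADPH production over your intended run time, since bright light also damages photosystem II faster, and an intermediate intensity may give the best total yield.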